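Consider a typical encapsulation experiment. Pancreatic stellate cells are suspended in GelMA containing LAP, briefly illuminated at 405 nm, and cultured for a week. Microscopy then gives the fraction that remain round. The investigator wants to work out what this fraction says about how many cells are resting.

LAP and light reach these cells together, a pairing that can be lethal even at low doses. Hence, round fraction = living round fraction + dead round fraction, and only viability staining separates the terms.

The presumed killers are radicals, which gelation also requires. Scavenging them throughout the mixture would hinder curing, so protection belongs inside the cells. It follows that we should preload with the glutathione precursor N-acetylcysteine, at 5 mM for two hours, wash it away, and encapsulate promptly. Although the mechanism is inferred, the prediction is checkable: fewer deaths and branching networks by day 7.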